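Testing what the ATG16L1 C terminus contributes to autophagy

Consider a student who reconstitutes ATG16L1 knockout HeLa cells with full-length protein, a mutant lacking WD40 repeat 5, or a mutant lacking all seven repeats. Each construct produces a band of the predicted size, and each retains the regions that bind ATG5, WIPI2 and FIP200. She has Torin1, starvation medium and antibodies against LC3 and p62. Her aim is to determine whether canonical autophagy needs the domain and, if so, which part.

The customary experiment compares the lines after one long stimulation and attributes any loss to the missing segment. It could suggest that repeat 5 is essential while the domain containing it is dispensable. Both conclusions would be unsafe, because the repeats form a single closed propeller and a late endpoint lets slow cells catch up.

Begin by classifying the constructs. Expect any single-repeat deletion to leave LC3-II near knockout levels, even with bafilomycin. A broken propeller can prevent FIP200 binding although the site remains, perhaps through misfolding or obstruction. Whole-domain removal is less damaging, but it blocks single-membrane lipidation and can delay canonical autophagy by hours while suppressing basal turnover. Add K490A if the two pathways must be separated.

Establish stable lines with matched expression, keeping the knockout as a control. Verify that the full-length rescue resembles parental cells, because overexpression can inhibit autophagy.

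Collect samples after 0, 1, 3, 6 and 12 hours of induction, and also at 24 hours for Torin1. Using loading-normalized values, calculate:

Flux = LC3-II with bafilomycin − LC3-II without bafilomycin

The early points expose a lag, and the late points separate a slow protein from an inactive one.

Assess basal turnover independently. Label with azidohomoalanine for 18 hours, allow a two-hour chase to clear short-lived proteins, and measure the label after another 12 hours. Greater retention indicates less degradation. Compare the untreated lines with one another, since scaling each to its own control conceals the difference.

Finally, co-immunoprecipitate FIP200, WIPI2 and ATG5 before and after induction. Weak FIP200 or WIPI2 binding with normal ATG5 binding points to defective recruitment. When the smaller deletion performs worse, suspect interference from the remnant first.

These expectations rest on limited evidence from tagged constructs, and other laboratories find whole-domain removal largely harmless. Measure the delay in your own system before relying on them.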